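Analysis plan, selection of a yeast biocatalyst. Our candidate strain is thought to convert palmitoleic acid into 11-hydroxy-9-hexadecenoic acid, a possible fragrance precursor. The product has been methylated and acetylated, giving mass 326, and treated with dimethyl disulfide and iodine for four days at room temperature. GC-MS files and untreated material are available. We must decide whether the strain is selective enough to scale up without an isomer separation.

A quick reading could reject a selective strain, because even one pure allylic acetate yields two positional mono(methylthio) alkenes. These substitution products still dominate after four days, while tris(methylthio) compounds stay minor.

We will seek the thioethers at mass 314 and the tris compounds at 408. The groups flanking the proposed allylic unit weigh 71 and 157. Adding 86 predicts thioether ions at m/z 157 and 243, and adding 60 predicts tris ions at 131 and 217. Peaks will be inspected scan by scan for overlap. The thioether ratio will not count as a measure of selectivity.

The decision will rest on untreated material, hydrogenated over Adams' catalyst before any hydrolysis, then acetylated and methylated. Alpha-cleavage ions will show whether oxygen occupies C11, C9 or both. In each case, the double bond joined the unit's other two carbons.

As a cross-check, the free hydroxy ester should give mainly its bis(methylthio) adduct in one day. We will omit acetonitrile/HCl hydrolysis, which degrades it mostly to thioethers. Expected proportions derive from trans models, so we will verify them with a matching standard.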